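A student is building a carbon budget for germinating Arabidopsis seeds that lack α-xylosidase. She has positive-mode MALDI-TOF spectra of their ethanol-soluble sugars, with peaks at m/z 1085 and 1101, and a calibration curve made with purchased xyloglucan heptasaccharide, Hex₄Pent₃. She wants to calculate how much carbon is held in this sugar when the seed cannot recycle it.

Question 1. Can she add the two areas and read the total from her curve?

No. That treats 1101 as the potassium adduct (1101.312) of the sugar whose sodium adduct is 1085.338. The oxidized sugar's sodium adduct falls at 1101.333, and separating them takes resolving power above 50,000. Oxidation can be substantial in such seeds, so summing could inflate the unmodified pool and omit another pool entirely.

Question 2. How can she find out how many pools to include?

She should analyze the extract by high-resolution LC-MS/MS in negative mode. Sugar that differed only in its attached metal gives one deprotonated mass, 1061.341. Oxidized sugar stays 15.995 Da heavier, at 1077.336. If this ion fragments to 941, losing 136 Da rather than the ordinary 120 Da, its reducing-end residue carries the oxygen. Her purchased sugar, processed alongside the seeds, tests for oxidation during preparation.

Question 3. Do the negative-mode areas give the carbon in each pool?

They do not, because the oxidized form may ionize more efficiently. She needs a standard for each form. Until then, she should report separate signals relative to a stable reference peak.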